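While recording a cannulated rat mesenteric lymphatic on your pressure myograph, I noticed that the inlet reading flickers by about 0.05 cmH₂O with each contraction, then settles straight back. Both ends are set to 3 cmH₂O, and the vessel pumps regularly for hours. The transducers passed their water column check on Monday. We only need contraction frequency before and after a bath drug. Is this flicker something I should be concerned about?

No, that flicker is normal. Each contraction pushes a little fluid through the narrow cannula tips, and their resistance causes a brief pressure change at the transducer. A blip of 0.05 cmH₂O is under 2% of your set pressure, and with a prompt return to baseline, hours of regular pumping and a recent calibration check, there is nothing to fix.

For the frequency comparison, I'd do the following:

- Record 5 to 10 minutes of stable baseline, then count over a window of the same length once the drug effect has levelled off.
- Count from the diameter trace, since a drug that weakens contractions could make the pressure blips disappear while the vessel is still beating.
- Keep both ends at 3 cmH₂O and the bath level and temperature steady, because frequency is sensitive to both pressure and temperature.
- Add the drug in warmed buffer, and skip the first minute or so, when the addition itself can disturb the rhythm. If you superfuse, put the drug in the supply bottle too.
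- Run a matching vehicle addition, and finish with a washout if the drug is reversible, to separate its effect from drift.

You can carry on with the setup as it is.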